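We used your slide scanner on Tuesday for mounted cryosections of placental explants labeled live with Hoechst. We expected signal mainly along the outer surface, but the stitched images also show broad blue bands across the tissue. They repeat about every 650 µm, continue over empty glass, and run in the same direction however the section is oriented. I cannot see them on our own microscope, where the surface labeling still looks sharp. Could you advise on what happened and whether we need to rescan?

The bands are almost certainly a scanning artifact, most likely uneven illumination or a mismatched shading correction repeated across the stitched image. A pattern that continues over empty glass and ignores the orientation of the section cannot be tissue labeling, and the sharp surface signal on your microscope suggests your samples are fine.

The 650 µm spacing probably matches the width of one camera tile or scan strip. We can confirm this by overlaying the tile boundaries and scanning a blank area with Tuesday's settings. Long exposures, fluorescent mountant or automatic contrast stretching can make slight shading conspicuous, so check the display range too.

If you only need to show where the label is, and the surface is clearly visible, you may not need to rescan. Provided the raw tiles were saved, they can be corrected with a blank reference or the BaSiC plugin in Fiji and stitched again. Avoid filtering the stripes out of the finished image, since that can also alter real signal.

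If you plan to measure intensity or penetration depth, I would rescan, as I would if the tiles are missing or saturated. We would make a fresh shading reference for the blue channel with the same objective, set the exposure on your brightest labeled surface, and use about 10% overlap. A small test area spanning tissue and empty glass will show whether the background is flat before we run all the slides you want to compare at identical settings. If bands persist, we will need to check the light source alignment and filter, and individual fields from your own microscope would serve in the meantime.

Please send us the original scan file and one image from your microscope, and keep the slides flat and dark at 4 °C. It is best to rescan soon and photograph a few key regions today, because Hoechst can diffuse in mounted sections and blur the surface pattern.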